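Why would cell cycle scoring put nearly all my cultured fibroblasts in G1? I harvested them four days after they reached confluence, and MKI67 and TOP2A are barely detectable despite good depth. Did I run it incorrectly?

You almost certainly ran it correctly. Four days after confluence, most fibroblasts are contact inhibited and quiescent, and barely detectable MKI67 and TOP2A at good depth fit that well.

Seurat and Scanpy score only S and G2/M genes, then assign G1 to any cell where neither score is positive. There is no G0 category, so report these cells as G0/G1 and carry on without regressing out cell cycle. Because the scores are relative, the few S or G2/M calls may be noise unless those cells express several proliferation genes together.

If you wanted cycling cells, harvest at 50 to 70% confluence, or replate sparsely in fresh serum and collect about 24 to 48 hours later.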